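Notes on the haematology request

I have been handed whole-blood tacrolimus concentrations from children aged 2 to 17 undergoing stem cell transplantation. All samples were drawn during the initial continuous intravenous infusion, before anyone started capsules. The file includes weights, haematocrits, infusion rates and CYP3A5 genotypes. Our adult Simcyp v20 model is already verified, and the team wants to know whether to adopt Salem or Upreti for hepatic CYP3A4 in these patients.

Tacrolimus makes me think of the intestine first. In v20, choosing Salem brings along a gut curve that starts below adult levels, while choosing Upreti leaves the gut without ontogeny. By mouth, only about a fifth of absorbed tacrolimus survives the gut wall, so that accompanying change can shift AUC enough to mislead me about the liver. With capsule data, I would enter the gut curve by hand and test it as its own factor.

But every sample here predates the first capsule. Infused drug has no intestinal first pass, and its steady-state concentration is simply infusion rate divided by clearance. Fg does not appear. I can switch the hepatic profile and leave the gut defaults alone.

First, I will match the virtual children to the recorded ages, weights, haematocrits and genotypes, and enter the actual infusion histories, since early samples may not be at steady state.

Second, I will run Salem and Upreti with CYP3A5 ontogeny unchanged, so that I am comparing only CYP3A4.

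Third, I will export hepatic abundance and clearance by age. Wherever a profile gives more enzyme, I should see lower concentrations.

Fourth, I will calculate FE = predicted/observed at matching sample times. Bias is 10^mean(log10 FE), and absolute average fold error is 10^mean(|log10 FE|). I will accept up to 2 for the latter and call up to 1.25 good.

Finally, I will regress FE on age and recommend the profile with low error and a slope near zero. Other groups' findings are mixed, so I want that check on our own patients before favouring either.

My report will say that the choice applies to infusion. If the team later wants predictions for the switch to capsules, I will need oral data to examine the gut curve.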